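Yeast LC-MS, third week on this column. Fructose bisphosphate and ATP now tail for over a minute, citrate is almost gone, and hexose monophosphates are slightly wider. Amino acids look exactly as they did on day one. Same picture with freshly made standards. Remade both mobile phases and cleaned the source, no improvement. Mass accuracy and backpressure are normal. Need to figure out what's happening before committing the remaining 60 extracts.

This is most likely adsorption to metal accumulated on the column or exposed in the flow path. Citrate, ATP and fructose bisphosphate chelate strongly, monophosphates weakly, and most amino acids barely notice.

- Replace the guard and inline filter, then inject standards. Recovery means those were responsible.
- Otherwise, try a new column, ideally metal-free. Good peaks implicate the old column, while persistent tailing implicates the LC.
- For the column, flush with 50 to 100 µM EDTA in compatible mobile phase. For the LC, remove the column and passivate with phosphoric acid following the manufacturer's instructions, then rinse thoroughly. Disconnect the MS for both.
- Adding 5 µM medronic acid to the mobile phases helps prevent recurrence, but recalibrate afterwards.

Keep the extracts at −80°C until citrate and ATP hold steady over ten pooled-extract injections, and recheck recent runs for declining citrate.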